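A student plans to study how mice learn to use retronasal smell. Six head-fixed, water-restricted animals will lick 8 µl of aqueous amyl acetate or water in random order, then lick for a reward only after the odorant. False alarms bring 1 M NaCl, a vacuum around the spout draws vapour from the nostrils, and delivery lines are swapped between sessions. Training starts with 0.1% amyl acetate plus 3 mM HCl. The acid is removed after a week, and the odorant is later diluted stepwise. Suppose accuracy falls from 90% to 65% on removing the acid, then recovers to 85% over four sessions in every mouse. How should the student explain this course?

The dip and the recovery probably reflect two different cues. During the first week, sourness predicts reward as reliably as amyl acetate does, and 3 mM HCl is something mice can taste. Losing 25 percentage points when it goes suggests that they leaned on the acid, or on the combined flavour. The remaining 65%, if reliably above chance, could reflect some earlier learning about the odorant or quick learning within that session.

I would ask whether the recovery could come from tasting or feeling the ester in the mouth. At 0.1% it is roughly 7 mM, so a faint oral sensation is conceivable. To explain 85% accuracy, though, that sensation would have to be dependable in a single 8 µl drop and more useful than the smell. Amyl acetate is volatile, escapes readily from water in a warm mouth, and is smelled at concentrations far below those that irritate. Dilute solutions have little taste, so smell is much the likelier cue. Continued success during the planned dilutions would make an oral explanation weaker still.

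The mice might also sniff the drop before taking it. That would require enough vapour to reach the nostrils against the vacuum, which seems unlikely if the flow is steady and the spout stays clean. A cue tied to one delivery line fits poorly too, because swapping lines would disrupt it, whereas performance improves across sessions.

I would explain the course as initial reliance on the acid, followed by learning to use amyl acetate alone, most probably through retronasal smell. The four sessions measure the switch between cues in animals that already know the task, so they should not be presented as the time needed to learn retronasal smell from scratch. The student can go ahead with the dilution series, looking at hits and false alarms separately to see whether the dip came mainly from missed odorant trials, as losing the acid cue would predict.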